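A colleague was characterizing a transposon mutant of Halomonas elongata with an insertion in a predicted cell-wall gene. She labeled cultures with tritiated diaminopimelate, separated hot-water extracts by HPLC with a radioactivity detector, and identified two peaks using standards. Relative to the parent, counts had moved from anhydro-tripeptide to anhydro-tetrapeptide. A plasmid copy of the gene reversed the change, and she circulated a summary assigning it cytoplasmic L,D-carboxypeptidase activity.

The assignment is premature. Her label passed through the wall before reaching those peaks, so losing a periplasmic L,D-transpeptidase could redistribute the counts similarly, with equally good rescue.

She should add a UDP-MurNAc-tetrapeptide standard and look for accumulation of that precursor, which signals defective cytoplasmic trimming. She should also digest the labeled sacculi, where depleted tripeptides and 3-3 dimers would indicate a transpeptidase. Lastly, she should compare ampG deletions of both strains, counting medium too. A difference without import suggests a periplasmic step. Support across species is thin, so she should require consistent answers.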